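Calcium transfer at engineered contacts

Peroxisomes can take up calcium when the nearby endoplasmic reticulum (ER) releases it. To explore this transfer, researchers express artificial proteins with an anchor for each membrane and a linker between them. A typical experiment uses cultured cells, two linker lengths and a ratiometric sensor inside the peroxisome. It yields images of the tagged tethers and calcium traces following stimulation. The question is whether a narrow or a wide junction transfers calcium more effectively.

A linker can determine where a tether goes as well as how far it reaches. At equal expression, one construct may coat peroxisomes and cluster them near the nucleus while another remains diffuse. Poor delivery then resembles unfavorable spacing. Moreover, the native tether ACBD5 can make unequal constructs look equally effective. A sound comparison addresses both problems.

1. Prepare six groups by pairing the short tether, the long tether and a non-bridging control with either control or ACBD5 siRNA. Deliver siRNA 72 hours before imaging, and tether and sensor plasmids 24 hours before.

2. Verify depletion by immunoblot. Track peroxisomes at 50 ms intervals, expecting detached ones to move faster. Do this before stimulation, which slows them.

3. Measure each cell's fraction of tether signal on peroxisomes and their distance from the nucleus. Match constructs within their shared range of peroxisomal signal, since whole-cell brightness includes mistargeted protein.

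4. Evoke ER release with 100 µM histamine in calcium-free buffer. After recovery, add 1 mM calcium to assess uptake following plasma membrane entry. Depletion should weaken the first response and largely preserve the second.

5. Report the resting ratio, the peak and their difference, because a tether that lowers the baseline can enlarge the rise without raising the peak. Repeat with a cytosolic sensor to detect cell-wide changes.

6. Fit a model containing tether, depletion and their interaction, with independent transfections as replicates. The interaction tests whether tether effects depend on native contact. Check that differences survive at comparable targeting and position.

7. Conclude that width matters only if electron microscopy shows different gaps while targeting, position, contact extent and cytosolic responses are comparable. Otherwise, report an effect of the construct.

Support for this procedure is narrow, and the matching has not been validated, so estimate effect sizes in a pilot. No optimal gap is established, and linker rigidity or exclusion of channels from tight junctions may contribute. For another organelle pair, deplete that pair's own native tethers.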